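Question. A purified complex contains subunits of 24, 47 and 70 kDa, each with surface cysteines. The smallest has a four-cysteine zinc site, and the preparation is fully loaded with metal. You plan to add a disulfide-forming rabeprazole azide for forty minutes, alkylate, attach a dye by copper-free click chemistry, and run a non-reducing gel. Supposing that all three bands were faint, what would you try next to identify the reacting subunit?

Model answer. An empty zinc site is the obvious suspect, but the preparation is fully loaded. More telling is the long incubation with a label held by an exchangeable bond. A marker that survives relocation reports every place it has reached. Thus a fluorescent protein made in one root cell can seep into adjoining cells and suggest gene activity where there is none.

Here the zinc site is the producing cell, and surface thiols are the adjoining ones. They attack the disulfide, shedding some probe and acquiring some. The target is understated, and a selective probe looks feeble and indiscriminate. A longer incubation would allow more exchange, and the late block cannot return anything.

I would add N-ethylmaleimide (NEM) together with the probe, since it caps free thiols while the zinc-bound cysteines largely survive and still conjugate. I would use 2 µM azide for only 10 minutes at room temperature, without reductants or chelators, and click immediately. Because the best dose for this complex is unknown, I would compare 0, 1, 10 and 50 mM NEM. The target band should sharpen as the others fade, and I would keep the lowest dose that achieves this.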